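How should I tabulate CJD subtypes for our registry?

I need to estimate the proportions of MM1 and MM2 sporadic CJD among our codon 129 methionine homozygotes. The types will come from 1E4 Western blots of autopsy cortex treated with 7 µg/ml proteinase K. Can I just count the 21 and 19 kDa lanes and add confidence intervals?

Those bands are digestion products seen through an antibody, so both dose and antibody matter. With 1E4 at 5–10 µg/ml proteinase K, type 1 and protease-sensitive PrP^Sc can both appear near 19 kDa. Counting those lanes would inflate MM2, so mark them undetermined.

Repeat above 25 µg/ml, say 50 µg/ml for an hour at 37 °C, with a parallel 3F4 blot and type 1, type 2 and non-CJD controls. List blanks as untyped, since they don't exclude prion disease. Once the controls read correctly, count cases by their dominant unglycosylated band.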